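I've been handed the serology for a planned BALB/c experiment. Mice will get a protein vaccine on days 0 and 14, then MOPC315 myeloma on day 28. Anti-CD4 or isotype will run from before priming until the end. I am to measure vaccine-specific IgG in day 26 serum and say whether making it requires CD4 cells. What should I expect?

One marker decides what gets removed, and there's a graft that might share it. Whenever that happens, effects on the extra population can be mistaken for effects on the intended one. MOPC315 reportedly bears CD4, and anti-CD4 can hold it back, probably directly, which could mask lost protection in these very mice.

But to distort my result, the tumor would have to influence my samples. The serum will be in the freezer two days before any myeloma goes in.

Strong IgG responses to proteins generally need T cell help, so I expect much lower titers after depletion. I'll run the usual ELISA dilution series, compare with the isotype group, and read a drop as dependence on host CD4 cells.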